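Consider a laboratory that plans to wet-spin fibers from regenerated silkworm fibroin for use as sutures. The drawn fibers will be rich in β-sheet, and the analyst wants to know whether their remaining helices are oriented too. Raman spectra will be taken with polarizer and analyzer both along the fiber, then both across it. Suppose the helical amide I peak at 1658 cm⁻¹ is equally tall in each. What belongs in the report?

One unpolarized band cannot establish disorder, since certain tilts or opposing contributions also erase anisotropy. Recluse spider ribbon silk shows unpolarized helical amide I alongside polarized helix-associated bands. For regenerated fibroin this is only a possibility, but checking costs little. Fit the heights at 1266 and 1416 cm⁻¹ as well, and compute P = (I∥ − I⊥)/(I∥ + I⊥) for several fibers. Treat polarization that changes with the number or widths of neighboring peaks as inconclusive. If these bands remain polarized, report orientation as unresolved. If all three are near zero, report no detectable helix alignment.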